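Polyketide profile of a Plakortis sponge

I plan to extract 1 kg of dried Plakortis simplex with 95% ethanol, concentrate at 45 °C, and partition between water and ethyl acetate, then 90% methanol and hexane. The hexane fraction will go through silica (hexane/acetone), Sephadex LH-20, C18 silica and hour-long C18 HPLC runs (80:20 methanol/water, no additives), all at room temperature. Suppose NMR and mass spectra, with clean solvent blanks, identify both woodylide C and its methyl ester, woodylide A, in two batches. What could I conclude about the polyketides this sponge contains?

We have an acid and its methyl ester, and methanol appears in the workup, so let's ask whether we could have made woodylide A ourselves. Clean blanks cannot settle that, because they contain no woodylide C, and a second batch would repeat any conversion.

To esterify an ordinary carboxylic acid at a useful rate, we generally need an acid catalyst, heat or an activating reagent, preferably with little water. Our only warm step is in ethanol, which would give an ethyl ester. The silica column offers a mildly acidic surface, but we elute it with hexane and acetone, so there is no methanol feed. The methanol partition is at room temperature with 10% water and no added acid. LH-20 is essentially neutral, even if we run it in methanol. On C18, residual silanols are weak catalysts, and an hour in additive-free methanol with 20% water should convert very little. We might make a trace detectable by mass spectrometry, but an isolable amount giving good NMR spectra would need far more conversion than these conditions are likely to deliver.

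We can also turn the question around and ask whether woodylide C comes from hydrolysis of the ester. Methyl esters survive near-neutral solvents at these temperatures well, so substantial hydrolysis during workup is also unlikely. Drying the sponge and partitioning into hexane could shift the proportions, particularly since the acid and ester will not be recovered equally.

We can reasonably conclude that the sponge material contains both woodylide C and woodylide A as natural constituents, which fits the common occurrence of polyketide methyl esters in Plakortis. The isolated yields will not give their exact ratio in the living animal, and this one fraction is not a full polyketide inventory, but the procedure gives us no good reason to call woodylide A an artefact.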